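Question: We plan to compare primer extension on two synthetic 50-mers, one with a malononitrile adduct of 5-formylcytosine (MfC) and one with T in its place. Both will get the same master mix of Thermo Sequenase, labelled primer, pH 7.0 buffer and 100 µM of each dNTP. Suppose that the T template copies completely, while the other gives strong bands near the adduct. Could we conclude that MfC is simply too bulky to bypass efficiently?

Best answer: Weak enzyme is the obvious objection, and complete copying of the control from the same mix would answer it.

The harder problem is that you would be assigning a property to a site after testing only one mixture of the substrates that compete for it. When a reaction can take two routes and one is slow to continue, the apparent blockage reflects how much material you sent down that route.

Your two routes are insertion of A and insertion of G. By estimates from the related KlenTaq, an equimolar mix sends somewhat over half towards A. You would therefore be blaming the adduct's size for stops that depend on your recipe.

With Thermo Sequenase at pH 7.0, pausing follows A insertion, however natural A seems for an adduct that reads as T. Add a reaction with 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP, and give both mixes two hours at 60 °C. The ratio of stalled to full-length product should fall, though the adduct is no smaller. Mass spectrometry of the stalled product can identify the inserted base. Judge bypass only after seeing the dGTP-rich lane.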